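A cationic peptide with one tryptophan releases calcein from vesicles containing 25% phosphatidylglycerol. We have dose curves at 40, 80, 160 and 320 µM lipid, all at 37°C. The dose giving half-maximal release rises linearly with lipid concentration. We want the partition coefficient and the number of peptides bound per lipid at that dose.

Total peptide is free plus bound: P = F + xL, with lipid concentration L. Defining K = xW/F, with W = 55.3 M, gives P = x(L + W/K). Your line fits this form, but leakage never measures F, so its constants are apparent. Limited evidence suggests K can come out severalfold above fluorescence values.

Measure F using matched, dye-free samples. Fit blank-subtracted tryptophan spectra with two log-normal bands, fixing one's position and width from peptide in buffer. That band's sample-to-reference amplitude ratio, times the reference concentration, gives F, hence x and K. Repeat across both concentrations, since K can vary non-monotonically.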